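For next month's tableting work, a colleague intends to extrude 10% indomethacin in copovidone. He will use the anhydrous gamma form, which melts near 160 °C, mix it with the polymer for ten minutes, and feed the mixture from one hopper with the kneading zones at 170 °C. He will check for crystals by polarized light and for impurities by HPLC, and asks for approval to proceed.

A single-hopper plan deserves a second look when it is used to judge a hydrate that has to enter the polymer without melting. Carbamazepine dihydrate at 10% is the known example. It turns amorphous near 60 °C when kneaded into premelted Soluplus and vitamin E succinate, and formulators find in practice that a preblend gives up this benefit. In that situation, a failed blend calls for downstream feeding before the hydrate is rejected.

Here the drug is anhydrous, and the kneading zones are about 10 °C above its melting point. Indomethacin melts, mixes readily with copovidone, and tolerates a short residence at that temperature. Melting destroys the crystals regardless of how large or well ordered they were, and there is no hydrate advantage to protect. A second feeder would add another calibration, and cooling the barrel would raise the torque for no gain.

His two checks are the right ones, since microscopy picks up trace crystals and HPLC covers heat damage. The plan is approved, and he should run the preblend as written.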